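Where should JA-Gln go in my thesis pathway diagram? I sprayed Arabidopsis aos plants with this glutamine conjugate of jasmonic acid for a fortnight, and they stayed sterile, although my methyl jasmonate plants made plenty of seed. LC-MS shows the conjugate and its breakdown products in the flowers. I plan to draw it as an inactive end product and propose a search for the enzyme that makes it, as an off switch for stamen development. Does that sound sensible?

Best answer: Label it "activity unresolved" and hold the off-switch proposal. Your experiment would probably have put JA-Ile, the established hormone, in the inactive box too, because spraying it restores almost no fertility.

The likely explanation is that polar, nonvolatile conjugates miss the anthers while the buds are closed and responsive. Methyl jasmonate is volatile, so its success only tells you that your plants can be rescued. Your LC-MS doesn't close the gap, since grinding flowers mixes anthers with sepals, petals and surface residue. Flowers can contain normal amounts of JA-Ile overall and remain sterile.

The barrier is inferred from little evidence, so check your own setup. Give at least six plants 500 µM JA-Ile in 0.1% Tween-20 daily for two weeks. If they stay sterile, try dosing inside buds, or test COI1–JAZ binding with several JAZ proteins. Neither is a proven fix.

Once JA-Ile rescues repeatedly, deliver JA-Gln the same way. A failure then would mean it is less active or less well delivered, which is a firmer starting point for your proposal.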